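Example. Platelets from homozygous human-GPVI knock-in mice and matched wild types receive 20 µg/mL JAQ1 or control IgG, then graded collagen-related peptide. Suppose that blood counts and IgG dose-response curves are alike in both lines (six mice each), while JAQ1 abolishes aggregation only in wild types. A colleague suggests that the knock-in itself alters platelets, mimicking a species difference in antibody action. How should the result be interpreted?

I first want to know what the knock-in would have to change to mimic antibody resistance. It might make platelets so responsive that a little unblocked GPVI suffices. But turning complete inhibition into preserved aggregation would take a substantial gain in sensitivity, which should shift the collagen-related peptide curve under control IgG. Those curves match, and the graded doses would expose a shift that a single saturating dose could hide. Similar blood counts also argue against disturbed platelet production.

Could extra receptor use up the antibody instead? I make 20 µg/mL IgG about 130 nM. Assuming roughly 2 × 10^8 platelets per mL and 5,000 copies of GPVI each, I get about 2 nM receptor. Even several times that expression would leave antibody in large excess, so depletion is implausible.

Excess antibody does not guarantee occupancy, though. JAQ1 might bind human GPVI weakly, dissociate fast enough for the multivalent peptide to win, or bind without obstructing activation. Each of those would still be a species difference in how the antibody acts on the receptor, so this limits only what I can say about mechanism.

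I would interpret the result as showing that JAQ1 at this dose blocks peptide-induced aggregation through mouse GPVI but fails to abolish it through human GPVI. The colleague's explanation is unlikely given the matched controls. A flow-cytometric binding titration would distinguish poor binding from binding without blockade, but the functional conclusion stands without it.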